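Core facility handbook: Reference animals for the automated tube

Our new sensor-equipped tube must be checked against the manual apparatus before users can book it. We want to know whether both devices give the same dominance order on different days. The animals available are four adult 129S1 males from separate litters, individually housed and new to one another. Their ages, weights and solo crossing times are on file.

1. Confirm that ages fall within two weeks and weights within about two grams, to limit physical advantages. Maintain individual housing, with five to seven days completed before starting.
2. Establish relationships before comparing devices. This matters most, because strangers given only tube contests tend to keep reversing outcomes, which could look like an instrument fault. Over about six days, stage all twelve host and visitor combinations in the home cages, each lasting 30 to 60 minutes in dim red light.
3. Record each animal's fraction of the pair's defensive time, counting flight, avoidance, curling and upright fending. A high fraction suggests low rank and is a better guide than attacks or body mass.
4. Run manual round robins twice a day for a week or longer, inverting the running order for the second. Compare devices only after four matching rankings in a row, because a shifting reference cannot test anything.
5. Check repeat wins against simulated coin tosses. The procedure rests on one lab's C57BL/6J males, experience elsewhere is mixed, and it may not transfer to 129S1.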